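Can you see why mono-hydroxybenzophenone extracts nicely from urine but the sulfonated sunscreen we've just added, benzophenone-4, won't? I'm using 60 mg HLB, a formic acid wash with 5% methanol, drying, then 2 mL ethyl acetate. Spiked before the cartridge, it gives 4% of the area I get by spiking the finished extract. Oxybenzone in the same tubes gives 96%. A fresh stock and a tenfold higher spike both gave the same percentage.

Benzophenone-4 is most likely still on the cartridge. Its sulfonic acid stays ionised even in formic acid, so ethyl acetate barely elutes it, while your neutral benzophenones come off easily. Under these conditions, HLB can lose some acids almost completely, however much you spike.

Follow the ethyl acetate with two 1.5 mL portions of methanol containing 5% ammonia solution. Combine, evaporate and reconstitute in aqueous methanol. Recheck matrix effects, since methanol releases more urinary background.

The other possibility is breakthrough. To distinguish them, analyse the load, wash and both eluates separately from one high spike. If it appears in the load or wash, acidify the urine to pH 2 to 3 and omit the wash methanol.

If retention remains poor, switch to WAX, eluting the neutrals with methanol and benzophenone-4 with ammoniated methanol. Avoid MAX, which holds sulfonates too tightly.

If you need to keep ethyl acetate alone, try Bond Elut Plexa alongside HLB. It recovers some acids much better, though not necessarily this one, and can lose polar neutrals, so check your whole panel.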